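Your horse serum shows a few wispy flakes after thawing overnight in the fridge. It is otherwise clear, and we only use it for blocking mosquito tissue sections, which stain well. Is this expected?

Yes, a few wispy flakes are normal in thawed serum, and yours is fine to keep using. They are usually fibrin or lipoproteins that come out of solution during freezing and thawing, and they don't affect blocking. Clear serum and good staining are the checks that matter here.

The only nuisance is that a flake can settle on a section and leave a speck of background. To avoid that and keep the rest of the bottle in good condition, I'd do the following:

1. Let the serum come to room temperature and swirl it gently, since proteins and salts settle into layers during thawing. Some of the flakes may disappear.
2. Let any remaining flakes settle and pipette from the top, or spin the bulk serum at about 400 g for five minutes. For a small aliquot, a few minutes at 10,000 g in a microfuge works well.
3. Divide it into volumes you'd use in a week or two and freeze them at minus 20 °C, preferably in a freezer without automatic defrost. Repeated thawing produces more precipitate.
4. Make up your block at the usual strength, typically 5 to 10%, on the day you need it. If you want to filter it, do so after dilution, because neat serum clogs filters quickly.

There's no need to heat the serum to clear it, as prolonged warming tends to make the precipitate worse. If you'd like to keep a working aliquot in the fridge for longer, 0.02% sodium azide will preserve it, but keep azide out of any solution containing an HRP conjugate because it inhibits the enzyme.

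Replace an aliquot only if it turns cloudy throughout, smells off or grows a film, which would suggest contamination. Otherwise, carry on with your usual protocol.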